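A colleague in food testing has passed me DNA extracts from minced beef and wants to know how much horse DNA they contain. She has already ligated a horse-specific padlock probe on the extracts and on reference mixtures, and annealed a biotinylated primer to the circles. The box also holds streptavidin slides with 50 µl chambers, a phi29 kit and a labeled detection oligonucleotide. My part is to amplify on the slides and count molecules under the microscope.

Following the kit recipe could make adulterated meat look clean. On streptavidin glass, its buffer lets the products flatten into weak, ragged patches. Many fall below threshold, while those with several peaks may register more than once. What I need above all is 15% PEG 4000 in the reaction while the DNA grows, because then a captured circle gives close to one bright, round spot. I could order compaction oligonucleotides, but they are much less effective and add nothing alongside PEG.

First I'll bind samples and references for two hours at 37 °C in capture buffer, which is 1 M NaCl, 5 mM Tris (pH 7.5), 0.5 mM EDTA and 0.05% Tween-20. Two washes follow. Drying the samples down would lose nearly everything.

For each chamber I'll combine 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× phi29 buffer, 1.25 µl 10 mM dNTPs and 1 µl phi29 at 10 U/µl. After two hours at 37 °C, sealed in a humid box, the slides get two more washes. Staining takes ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer plus 10% dextran sulfate. Then I'll wash, photograph three or more fields at 20×, and scale the mean count by chamber area over field area.

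Since 15% may not suit every coating, I'll begin by trying 0, 10, 15 and 20% on a reference and judging spot number, brightness and roundness. Digital PCR across the ligation junction, on input and unbound material, will tell me by subtraction whether spots roughly equal captured circles. Serial dilutions should show a log-log slope close to one, with merging above about 10 pM.

Only around half the circles will bind, and ligation has losses too, so I'll read horse content against the identically processed reference mixtures.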